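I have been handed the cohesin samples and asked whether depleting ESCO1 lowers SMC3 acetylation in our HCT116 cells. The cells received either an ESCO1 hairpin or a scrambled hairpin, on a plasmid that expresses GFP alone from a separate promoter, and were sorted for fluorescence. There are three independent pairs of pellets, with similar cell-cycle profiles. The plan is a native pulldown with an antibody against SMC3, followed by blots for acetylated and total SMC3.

The GFP in these cells is a free protein, made from its own promoter and joined to no cohesin subunit. I checked because a tag on the end of a target can suppress its modification while leaving growth and assembly apparently normal. Had this been SMC3-GFP, I would have wanted to recover untagged SMC3 through a tagged partner and read that band. Here SMC3 is the ordinary endogenous protein, and both groups carry the same sorting marker. The plan can go ahead unchanged.

1. First I will confirm ESCO1 depletion in a portion of each sample, since an unchanged acetyl signal would mean little after a failed knockdown.
2. I will make cold native extracts with protease and deacetylase inhibitors. I will include a nuclease, because much of the acetylated cohesin is on chromatin and could otherwise be discarded with the pellet.
3. After saving inputs, I will precipitate SMC3 from equal amounts of extract, with nonspecific IgG as a control, and give every tube the same washes.
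4. I will divide the eluates among a silver-stained gel and two blots, using a low-percentage gel suited to these large subunits and keeping each pair side by side.
5. One blot gets the acetyl-SMC3 antibody and the other gets the total SMC3 antibody. Their bands should align and be absent from the IgG lane.
6. From exposures in the linear range, I will calculate background-corrected acetyl-SMC3 divided by total SMC3, then express each knockdown ratio relative to its scrambled control.

If that ratio falls consistently across the pairs, I will conclude that ESCO1 depletion lowers acetylation at the sites this antibody recognizes. Some remaining signal would be unsurprising, since knockdown is incomplete and ESCO2 also acetylates SMC3. I can start the extracts tomorrow.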